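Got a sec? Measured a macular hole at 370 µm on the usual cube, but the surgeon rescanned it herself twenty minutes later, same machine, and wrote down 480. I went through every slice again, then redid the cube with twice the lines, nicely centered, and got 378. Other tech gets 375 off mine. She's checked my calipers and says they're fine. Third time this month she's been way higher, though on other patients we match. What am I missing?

My bet is that the hole is oval and she's scanning it in a different direction. Your cube cuts it horizontally, so doubling the lines just gives you the same horizontal width. If she uses radials or a rotated line, she can catch a longer axis. That would also explain why you match on other patients, since round holes measure the same in every direction.

Open her saved scan and check the pattern and the angle of the slice she measured. Then look at your dense cube en face, with a thin slab at the hole's narrowest level. If it's about 375 across and 480 along her angle, you're both right. Pull up the other two mismatches as well, which should be oval too.

If her slice turns out to be horizontal, check these next:

- She may be measuring at a different depth. Approving your calipers makes that less likely, but a sloping or ragged edge can be read two ways. Have her measure your image with your marks hidden, at the narrowest gap, parallel to the RPE and excluding any operculum.
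- Her scan may be scaled differently. Compare any axial length or corneal curvature entries, then measure between the same two vessel landmarks on both fundus images. A scaling error would stretch that distance by about 30% too.

If it's still unclear, scan the next mismatched patient together using both protocols, and measure each other's images in the 1:1 µm view. A difference that follows the scan is acquisition, and one that follows the person is technique.

Do flag this case before surgery, because the readings straddle the 400 µm cutoff for a large hole and could affect her choice of technique. From now on, I'd add a centered 24-line radial scan and report both the horizontal and widest values, with the angle. Published cutoffs mostly rest on horizontal measurements, so keep that number in the report.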